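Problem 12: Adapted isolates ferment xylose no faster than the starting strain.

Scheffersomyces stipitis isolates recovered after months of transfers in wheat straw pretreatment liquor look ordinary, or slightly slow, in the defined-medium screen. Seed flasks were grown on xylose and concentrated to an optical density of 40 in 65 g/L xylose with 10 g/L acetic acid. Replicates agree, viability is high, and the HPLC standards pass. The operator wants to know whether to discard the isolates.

Possible cause: Adaptation may have improved how quickly the cells turn on xylose metabolism after glucose. Xylose-grown seed has already been induced, so the screen skips that step. A parent that leads when induced can fall behind when it must switch in acid. This is possible even for isolates adapted in xylose-rich liquor.

Remedy: Keep the isolates and repeat the screen.

1. Grow each isolate and the parent in two seed media, identical except for 50 g/L glucose or xylose.
2. Collect at the same growth stage with sugar still present, because running out of glucose can lift repression. Wash in sugar-free medium and pitch promptly.
3. Divide xylose consumed by elapsed time and mean biomass. Use one window, from pitching until before any flask runs out.
4. Compare isolates with the parent within each seed sugar. Include acid-free flasks to see whether any advantage depends on acid.

Interpretation: Favor the glucose-grown leaders if your process consumes glucose first, and confirm them in hydrolyzate. Reversals are only sparsely documented, so if the orders match, look for another cause.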